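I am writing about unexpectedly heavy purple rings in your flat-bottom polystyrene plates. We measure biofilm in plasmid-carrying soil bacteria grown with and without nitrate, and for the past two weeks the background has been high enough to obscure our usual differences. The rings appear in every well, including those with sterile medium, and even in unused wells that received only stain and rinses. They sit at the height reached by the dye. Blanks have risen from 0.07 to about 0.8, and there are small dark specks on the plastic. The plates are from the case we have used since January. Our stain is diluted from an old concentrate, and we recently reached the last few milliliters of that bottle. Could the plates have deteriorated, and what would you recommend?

The likeliest cause is the stain rather than the plates. Rings in unused wells rule out bacteria and medium, and dark specks suggest precipitated dye from the bottom of the old concentrate, which may also have strengthened through evaporation. Polystyrene is very unlikely to deteriorate this way in normal storage.

1. Make fresh 0.1% crystal violet in water from powder or a new bottle, dissolve it fully, and filter it. Retire the old concentrate and its dilutions.

2. Compare old and fresh stain in unused wells of one current plate, plus a plate from another lot if available. Stain for 15 minutes, rinse three or four times, and solubilize as usual. Fresh stain should bring the blanks back to about 0.07.

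3. If both plates stay dark with fresh stain, check that the rinse reaches above the dye line and that stain is not drying on the walls before rinsing.

4. If only the current plate stays dark, send us the lot number, photographs and blank readings so that we can look into replacement.

I would repeat the past two weeks' experiments, because a background this high and uneven cannot be subtracted reliably. A stain-only well on each future plate will give you early warning.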